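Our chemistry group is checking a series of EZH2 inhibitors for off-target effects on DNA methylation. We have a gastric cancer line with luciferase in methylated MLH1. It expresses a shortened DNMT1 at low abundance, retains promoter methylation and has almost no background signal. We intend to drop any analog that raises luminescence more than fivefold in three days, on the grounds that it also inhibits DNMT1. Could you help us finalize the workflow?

A methylated reporter in cells with scarce, truncated DNMT1 can respond to EZH2 inhibition alone, by roughly tenfold or more, without losing methylation. The shortened protein probably maintains methyl marks better than it recruits histone-modifying repressors. Your rule could therefore discard your best on-target compounds.

1. Calibrate with 72-hour dose series of decitabine and tazemetostat, centering the latter on 1 µM. Include parental reporter cells, and express each signal relative to that line's vehicle. Expect decitabine to be stronger and tazemetostat to do little in the parent.
2. Bisulfite-sequence the promoter after treatment with each active analog. This is the deciding step: call a compound hypomethylating only if methylation falls.
3. Where methylation holds, look for promoter H3K27me3 loss by ChIP, and check several methylated genes by qPCR.
4. For routine triage, consider a UHRF1-hypomorphic reporter, which should be more selective for demethylation.

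This behavior is known from one truncated allele in colorectal cells, so your calibration must establish whether it carries over to your gastric line.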